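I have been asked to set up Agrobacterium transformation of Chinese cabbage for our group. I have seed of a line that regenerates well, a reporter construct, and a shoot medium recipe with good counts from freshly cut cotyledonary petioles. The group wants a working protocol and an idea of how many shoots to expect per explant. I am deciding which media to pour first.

Those counts came from uninfected tissue, so I cannot plan around them. Infection may cost me a third to two thirds of the shoots.

My first decision comes at sowing. I will germinate sterilised seed on 50 µM tenoxicam and leave it out of every later medium. Since it dampens plant immunity, I am tempted to add it with the bacteria, but I should expect no benefit during co-cultivation or shoot induction. Treating the donor seedlings may give a third or so more shoots, possibly because defences are already low when the bacteria arrive.

The recipe also needs checking, because infected tissue can need more NAA. I will keep cytokinin fixed and try our usual NAA and several higher levels on inoculated explants.

The evidence for tenoxicam is thin, so I will compare it with solvent alone, using three replicates of 50 explants, and keep uninfected explants to measure what infection costs. At 25–30 days I will divide total shoots by explants. I must count independent transgenic plants separately before promising more of those.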